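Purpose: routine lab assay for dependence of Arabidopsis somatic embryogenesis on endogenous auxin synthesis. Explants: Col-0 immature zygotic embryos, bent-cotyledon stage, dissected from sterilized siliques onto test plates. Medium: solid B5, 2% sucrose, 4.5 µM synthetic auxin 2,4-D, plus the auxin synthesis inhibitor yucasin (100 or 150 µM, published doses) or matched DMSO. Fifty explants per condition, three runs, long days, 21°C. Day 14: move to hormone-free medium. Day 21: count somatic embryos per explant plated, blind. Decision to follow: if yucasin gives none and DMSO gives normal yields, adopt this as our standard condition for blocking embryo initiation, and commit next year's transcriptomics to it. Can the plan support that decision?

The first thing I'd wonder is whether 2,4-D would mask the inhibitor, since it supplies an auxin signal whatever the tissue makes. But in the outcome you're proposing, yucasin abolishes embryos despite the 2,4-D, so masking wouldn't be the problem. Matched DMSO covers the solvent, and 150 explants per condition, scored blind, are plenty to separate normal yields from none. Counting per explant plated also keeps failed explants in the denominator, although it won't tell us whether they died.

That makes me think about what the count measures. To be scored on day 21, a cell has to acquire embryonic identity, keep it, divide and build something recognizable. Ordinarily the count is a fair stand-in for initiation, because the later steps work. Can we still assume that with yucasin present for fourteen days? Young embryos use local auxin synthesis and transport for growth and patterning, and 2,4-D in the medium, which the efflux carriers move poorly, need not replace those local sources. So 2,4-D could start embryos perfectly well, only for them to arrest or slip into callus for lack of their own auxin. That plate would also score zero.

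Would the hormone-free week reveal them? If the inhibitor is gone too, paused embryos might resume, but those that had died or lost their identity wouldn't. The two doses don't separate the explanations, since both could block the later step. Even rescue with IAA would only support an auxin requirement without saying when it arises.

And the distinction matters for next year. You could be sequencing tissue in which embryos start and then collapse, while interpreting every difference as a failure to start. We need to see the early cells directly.

That only helps if there are living cells to look at, which brings me back to the count being blind to death. You're dissecting tiny, immature embryos right onto the inhibitor. If they can't tolerate it at that moment, both doses give nothing, DMSO looks fine, and you spend next year extracting RNA from dying tissue.

Nobody could work out from the protocol whether they're that fragile. It took experimental testing of yucasin to find that it can wipe out freshly isolated embryos, and that a day's recovery beforehand keeps them alive. That rests on limited observation, and the reason isn't established. Still, waiting a day puts the inhibitor in place well before new embryos first show themselves, towards the end of the week.

So no, the plan can't carry your decision. Dissect onto B5 with 2% sucrose and 4.5 µM 2,4-D, and move the explants to yucasin or matched DMSO the next day. Keep one directly exposed plate alongside this once, and tally living, growing explants in each group, which will expose any killing. Reserve the words "initiation block" for a condition where the tissue grows but an early reporter such as WOX2 shows no new foci.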